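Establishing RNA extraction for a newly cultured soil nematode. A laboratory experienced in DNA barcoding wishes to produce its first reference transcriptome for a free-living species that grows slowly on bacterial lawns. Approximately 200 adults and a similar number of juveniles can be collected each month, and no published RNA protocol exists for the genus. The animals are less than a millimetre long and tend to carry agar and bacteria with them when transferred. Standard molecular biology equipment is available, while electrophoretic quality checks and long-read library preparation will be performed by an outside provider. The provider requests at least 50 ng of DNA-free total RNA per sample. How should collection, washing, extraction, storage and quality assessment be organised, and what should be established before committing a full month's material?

I would use bead beating in TRIzol followed by a micro-scale column, and prove the method on 20 to 50 animals first. Two hundred adults will probably supply 50 ng, but juveniles may need pooling across months.

Pick animals onto an unseeded plate for 15 minutes to shed agar and bacteria. Wash three times in M9 with 0.01% Tween 20 in low-binding tubes, checking for losses under the microscope. Keep stages separate, leave about 20 µl, add 300 µl TRIzol and store at −80 °C.

Beat with 0.5 mm zirconia beads in 30-second bursts, cooling between them, until no carcasses remain. Without a mill, grind the frozen pellet with a pestle before adding TRIzol. Avoid softening the cuticle first with the warm detergent and proteinase K lysis used for barcoding. It can degrade C. elegans RNA without lowering yield and may do the same in your species, so judge the pilot on integrity as well as concentration. Add 60 µl chloroform to the homogenate, spin, and column-purify the aqueous phase with DNase treatment. Elute in 15 µl, reserve a quality-control aliquot and ship on dry ice.

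Practise on C. elegans, then use the pilot to establish breakage, yield per animal and integrity. Quantify by Qubit RNA HS, as NanoDrop is unreliable here, and check for DNA by running your barcoding PCR without reverse transcription. Request a Bioanalyzer Pico trace, looking for sharp ribosomal peaks, ideally with RIN above 8, and little bacterial rRNA. Agree acceptance criteria beforehand, confirm that library preparation is poly(A)-based, and aim for 100 ng per sample.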